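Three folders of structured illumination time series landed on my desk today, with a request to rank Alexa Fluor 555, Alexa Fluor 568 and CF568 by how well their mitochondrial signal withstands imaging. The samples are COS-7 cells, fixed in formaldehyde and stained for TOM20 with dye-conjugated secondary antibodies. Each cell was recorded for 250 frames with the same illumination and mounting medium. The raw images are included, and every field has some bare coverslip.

Can I just average over each cell? That goes wrong in living cells, when light-damaged mitochondria let go of a dye and it collects, still fluorescent, in the endoplasmic reticulum. The cell average then credits signal that has left its target, and only a mitochondrial mask redrawn for each frame shows what remains useful.

These cells are fixed, though, and the fluorophores are covalently attached to bound antibodies. There is no membrane potential to lose, and the organelles will neither travel nor swell in response to injury. With the label staying put, dimming of the cell reflects dimming of its mitochondria, so the ordinary measurement is right.

I will draw one outline per cell and one background region on bare coverslip. I will measure their means, C and B, on the averaged raw images for each time point, in case reconstruction rescaled the intensities. Then I will plot [C(n) − B(n)]/[C(1) − B(1)] against frame n and rank the conjugates by frames to 20% loss and the fraction left at frame 250. The answer will apply to this mounting medium and illumination.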